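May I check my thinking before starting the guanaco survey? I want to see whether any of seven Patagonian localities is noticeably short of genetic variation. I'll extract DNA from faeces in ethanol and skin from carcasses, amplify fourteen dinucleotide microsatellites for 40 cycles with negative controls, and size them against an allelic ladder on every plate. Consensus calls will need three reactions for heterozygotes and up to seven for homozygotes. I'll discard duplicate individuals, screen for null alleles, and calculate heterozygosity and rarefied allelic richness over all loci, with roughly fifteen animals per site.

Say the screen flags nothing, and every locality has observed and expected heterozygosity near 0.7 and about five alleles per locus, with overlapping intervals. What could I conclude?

Microsatellite typing was developed on blood and fresh tissue, and it assumes plenty of intact DNA from one animal. Faeces and weathered skin may offer only a few amplifiable copies, so alleles can drop out and false ones can appear. Your replication addresses this well. Even with a rough dropout rate of 30% per reaction, repeatedly missing the same allele across seven reactions would be very rare. Substantial dropout would also push observed heterozygosity below expected, which you would not be seeing. False alleles would have to recur in the consensus, at many loci, to make a depleted site look normal.

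The assumption of a single animal deserves a thought because guanacos share dung piles. Mixed samples could inflate diversity, but at loci this variable they would often show three or four alleles, and you would notice that across fourteen loci. Taking fresh pellets from a single deposit and rejecting mixed profiles should keep this small. Mixing local animals also cannot create alleles that the locality lacks.

The remaining limit is resolution. With fifteen animals and fourteen loci, I would roughly expect uncertainty of 0.05 to 0.1 either way in each site's mean heterozygosity. A locality at 0.5, or with only three alleles per locus, should stand out, whereas a modest deficit or the loss of rare alleles might not.

You could reasonably conclude that none of the seven localities is noticeably short of microsatellite variation relative to the others, and that all retain substantial diversity at these markers. Report the differences between sites with their intervals, so readers can see how large a shortfall you exclude. This would not show that the populations are large or have escaped a recent decline, since heterozygosity erodes slowly, but it does answer the question you set.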